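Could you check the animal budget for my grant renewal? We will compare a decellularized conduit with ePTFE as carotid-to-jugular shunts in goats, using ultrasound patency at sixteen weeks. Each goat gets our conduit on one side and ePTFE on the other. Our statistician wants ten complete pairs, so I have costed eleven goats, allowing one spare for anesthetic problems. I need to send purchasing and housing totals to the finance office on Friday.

Change the design before you price it. Either conduit can narrow its outflow vein, so your goats could lose adequate drainage through both jugulars by about week four and need euthanasia for brain edema.

Budget for one shunt per goat, with the other jugular left intact and with material and side randomized. Ask your statistician to recalculate for two independent groups.

If pairing is indispensable, enrollment is n/(1 − p), where n is the number of complete pairs and p is the fraction lost. A provisional p of one third gives fifteen goats. That allowance is very uncertain, and labs have had differing experiences, so check it in a small opening cohort followed well into the second month. Settle neurological humane endpoints beforehand.

Under either design, fund weekly imaging of both veins, venous histology, and brain examination after early deaths. Include veterinary cover, since two narrowed jugulars need prompt review even with flowing shunts, and head swelling or neurological signs need emergency care. Finally, commit to reporting all implants, because survivors alone will overstate patency.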